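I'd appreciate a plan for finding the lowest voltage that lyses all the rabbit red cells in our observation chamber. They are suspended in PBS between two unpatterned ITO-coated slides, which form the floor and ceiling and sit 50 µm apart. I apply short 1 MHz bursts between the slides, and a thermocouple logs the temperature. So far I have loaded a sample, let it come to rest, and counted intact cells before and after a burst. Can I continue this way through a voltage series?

Yes, you can. Testing cells at rest misleads over patterned planar electrodes in saline, where negative dielectrophoresis moves them onto weak-field electrode centres and flow is needed to carry them across the edges. Your continuous, facing electrodes give an essentially uniform field, so there is no such refuge.

Load a fresh sample for each voltage, hold burst length and scoring delay constant, and count several views alongside an unpowered control. Keep the temperature well below 50 °C. Report the lowest voltage that repeatedly leaves no intact cells, together with the gap, frequency and duration.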